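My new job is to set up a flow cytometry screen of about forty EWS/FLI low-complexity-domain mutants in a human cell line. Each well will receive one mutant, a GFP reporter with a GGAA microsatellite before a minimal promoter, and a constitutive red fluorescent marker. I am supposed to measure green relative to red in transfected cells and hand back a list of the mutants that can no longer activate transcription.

Most people would first draw a gate around the empty-vector cells and call every mutant inside it dead. That would only tell me which ones fail on an isolated repeat. In luciferase assays in HEK293-EBNA cells, the mutant DAF nearly fails there but matches wild type on the native NR0B1 promoter, and it is partly active in A673 sarcoma cells. My mutants and fluorescent readout may behave differently, but I should check before discarding anything.

The most important change is a second reporter. I will clone about 1.6 kb of NR0B1 promoter, with the microsatellite and transcription start site, ahead of promoterless GFP, and use the same repeat in the minimal construct. I will also make both without the repeat, and credit the microsatellite only if its removal lowers induction.

Every mutant will go onto both reporters, alongside wild type, empty vector and an EWS-domain deletion. I need to confirm comparable protein levels, since the red marker only reports delivery.

For each reporter, F will be green/red divided by green/red for empty vector. A sensible score is (F_mutant − 1)/(F_wild-type − 1), with replicate scatter in the domain deletion setting the inactive range. I will not average the two scores.

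Before saying that anything equals wild type on the native promoter, I will titrate both at matched protein levels. A match confined to high doses would suggest saturation.

Even a real match would not prove full function. For that question I can use depletion and rescue in A673, the only line where bench experience finds it reliable, with shRNA on day 1, mutant on day 5 and harvest for RNA sequencing on day 16. I would compare many targets with wild-type rescue and test soft agar growth separately.

My list will have two score columns, and any mutant active in either stays in the project.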